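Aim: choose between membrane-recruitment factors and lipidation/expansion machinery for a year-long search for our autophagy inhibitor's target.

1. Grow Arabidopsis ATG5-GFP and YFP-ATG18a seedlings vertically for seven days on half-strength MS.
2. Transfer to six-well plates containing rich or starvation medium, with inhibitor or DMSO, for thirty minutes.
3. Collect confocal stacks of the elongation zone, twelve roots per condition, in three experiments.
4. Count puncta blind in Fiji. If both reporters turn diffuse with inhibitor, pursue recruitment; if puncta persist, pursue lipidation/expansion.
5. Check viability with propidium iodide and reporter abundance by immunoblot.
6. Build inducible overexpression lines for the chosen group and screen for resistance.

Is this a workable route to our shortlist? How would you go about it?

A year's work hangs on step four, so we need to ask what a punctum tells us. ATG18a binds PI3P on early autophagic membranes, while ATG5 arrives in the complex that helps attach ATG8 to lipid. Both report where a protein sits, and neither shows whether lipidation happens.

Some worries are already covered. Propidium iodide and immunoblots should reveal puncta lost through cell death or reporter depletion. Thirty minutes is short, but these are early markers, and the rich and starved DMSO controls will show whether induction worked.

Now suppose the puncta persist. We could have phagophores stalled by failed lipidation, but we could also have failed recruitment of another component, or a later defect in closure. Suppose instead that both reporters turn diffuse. Must they have left the membrane? We see a punctum only when enough molecules cluster to outshine the background. If lipidation or expansion stalls, normally recruited protein could be scattered over many tiny membranes and look just like cytosol. Our abundance blot would be unchanged, and we would risk spending the year on a step that works.

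We should therefore make two additions before building lines. First, we fractionate identically treated roots without detergent and blot ATG5 and ATG18a in lysate, supernatant and membrane pellet, alongside membrane and soluble markers. Second, we measure lipidated ATG8 at thirty minutes, which also helps interpret persistent puncta. We pursue recruitment only if the early proteins leave the pellet while totals hold. If they stay while lipidated ATG8 falls, we pursue lipidation/expansion, however diffuse the images look.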